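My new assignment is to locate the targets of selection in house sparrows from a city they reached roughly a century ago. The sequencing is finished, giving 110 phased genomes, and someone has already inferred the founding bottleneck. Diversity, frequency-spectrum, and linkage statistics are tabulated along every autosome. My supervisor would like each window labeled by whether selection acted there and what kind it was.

Most people would start with the standard five-class classifier, trusting half-finished hard sweeps to register as soft. They seldom do. Having learned only completed sweeps, it generally calls them linked, even at dead center.

Instead, I'll simulate nine classes with our bottleneck: the usual five, partial hard, partial soft, and an off-center version of each, halting partial sweeps uniformly between frequencies 0.20 and 0.99. Training on these should rescue most partial hard sweeps at little expense to the five. Since findings vary between groups, I'll score both classifiers on unseen sparrow simulations.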